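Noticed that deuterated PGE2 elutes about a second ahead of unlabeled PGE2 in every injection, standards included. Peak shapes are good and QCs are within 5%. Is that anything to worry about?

No, that's the normal deuterium isotope effect. Deuterated compounds are slightly less retained on reversed phase columns, so a consistent lead of about a second is expected. The peaks still overlap enough to experience much the same ion suppression, and your QCs show that quantification is working. As long as the integration windows cover both peaks, carry on as you are.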